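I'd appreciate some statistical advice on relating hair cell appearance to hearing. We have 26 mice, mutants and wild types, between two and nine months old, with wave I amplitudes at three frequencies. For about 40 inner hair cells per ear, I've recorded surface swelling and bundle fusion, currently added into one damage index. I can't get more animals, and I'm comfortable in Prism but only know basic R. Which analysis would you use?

I'd use multiple linear regression with one row per mouse, which Prism can do. Your sample size is 26, however many cells you scored, and that supports about three predictors.

1. Split the index into the percentage of cells with swelling and the percentage with fusion, since swelling can occur with good hearing or be a preparation artifact, and could mask a relationship with fusion. Use the ear you recorded from, or average both if both were tested.

2. Take wave I at one fixed suprathreshold level and average across frequencies as your primary outcome. Keep nonresponders in, using the noise floor.

3. Plot amplitude against each feature, colored by genotype. Two separate clusters can create a correlation that exists in neither group. Also plot swelling against age in your wild types. In FVB/NJ mice, normal inner hair cell cuticular plates can enlarge and develop a small knob by about four months, mimicking swelling by SEM, though this may not hold for other strains. If many older controls are flagged, rescore blind using criteria from age-matched wild types.

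4. Fit amplitude against fusion, age and genotype, then repeat with swelling. Report slopes with 95% confidence intervals and apply a Holm correction to the two tests.

5. Check the residuals, log-transform amplitude if they fan out, and make sure no single mouse drives the result.

If wild types show almost no damage, fit the mutants alone with age and call it exploratory. Wide intervals may simply mean these data can't separate damage from age and genotype.

R is worthwhile if you scored cells at each frequency's cochlear location. In that case, load lmerTest and use one row per mouse and frequency: `lmer(amplitude ~ fusion + age + genotype + factor(frequency) + (1|mouse), data = d)`.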